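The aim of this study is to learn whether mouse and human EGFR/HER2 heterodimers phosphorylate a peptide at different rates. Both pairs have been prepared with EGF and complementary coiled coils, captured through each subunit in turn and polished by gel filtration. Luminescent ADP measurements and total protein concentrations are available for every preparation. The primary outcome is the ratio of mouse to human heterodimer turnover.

We will establish composition first, because EGFR homodimers can survive these steps in amounts rivaling the heterodimer, and unequal carryover could mimic a species difference. Quantitative mass spectrometry will give each preparation's EGFR:HER2 molar ratio, R. Assuming two independently acting dimers, we will calculate f = 2/(R + 1) and heterodimer turnover as [k_observed − (1 − f) × k_homodimer]/f, using species-matched homodimer rates and propagating errors. Because this correction is unvalidated, we will check it by replacing EGFR's dimerization arm to suppress homodimers, verifying selectivity in mouse and remeasuring composition.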